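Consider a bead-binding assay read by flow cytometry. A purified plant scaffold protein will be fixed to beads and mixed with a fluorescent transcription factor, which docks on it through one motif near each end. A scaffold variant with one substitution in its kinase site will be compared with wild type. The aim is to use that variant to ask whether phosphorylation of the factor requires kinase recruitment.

Calling the variant selective because its beads are equally bright could credit kinase recruitment with an effect of faulty docking.

Brightness follows occupancy, f = C/(C + K), where C is the free factor concentration and K is the apparent dissociation constant. Two contacts together generally give a lower K than either alone. But if C is well above the K of one contact alone, f stays near 1 with or without the other. Deleting one motif removes that support, so the signal must come from the remaining contact.

Therefore load beads equally with the exact scaffolds used for phosphorylation. Offer each the intact factor and both single-motif deletions at matched concentrations, and require wild type to bind all three. The algebra shows that masking is possible, and only the measurement can show whether it happens with this pair.

If the variant matches wild type throughout, favor kinase recruitment as the explanation for reduced phosphorylation. If it loses a deletion, treat that result as confounded and test which docking contact phosphorylation needs.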